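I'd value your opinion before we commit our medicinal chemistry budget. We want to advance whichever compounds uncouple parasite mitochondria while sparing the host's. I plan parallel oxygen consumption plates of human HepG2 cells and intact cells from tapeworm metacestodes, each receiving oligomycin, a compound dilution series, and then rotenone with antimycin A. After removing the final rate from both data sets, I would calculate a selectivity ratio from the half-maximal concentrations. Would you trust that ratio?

I would trust it only after seeing the inhibitors work on the parasite cells. In intact larval cells of one *Echinococcus multilocularis* strain, they can leave oxygen consumption unchanged despite active mitochondria. The finding is thin and unexplained, but if yours behave likewise, subtraction could make your best compound look inactive.

Spend a few wells on it. Stimulate both cell types with FCCP, add vehicle or the same inhibitor stocks at normal and tenfold strength, and follow them for an hour with cell-free blanks. No response in either means replacing stocks and checking injection. If both fall to plateaus that FCCP cannot raise, proceed with the dose and timing that worked.

If only HepG2 responds, calculate (after − before) / before around the compound injection for both cell types, provided starting rates are well above the blanks. Compare with vehicle and fit each titration separately. Use half-maximal concentrations for selectivity, since peak heights depend on each cell type's non-mitochondrial share. Advance selective compounds only if they also reduce TMRE fluorescence, showing depolarization, at their active concentrations.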